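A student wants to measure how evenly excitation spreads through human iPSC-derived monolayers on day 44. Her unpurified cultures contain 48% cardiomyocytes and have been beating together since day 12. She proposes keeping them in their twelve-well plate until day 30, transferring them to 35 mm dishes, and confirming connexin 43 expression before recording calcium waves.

**1. Which date should she change, and why?**

She should change the day 30 transfer. From around day 20, unpurified cardiomyocytes can become much worse at reconnecting after dissociation. Even with two weeks to recover, they may remain in clusters that delay or split waves. She should transfer during days 12-18 and leave at least 10 days before recording. Choosing day 15 means 29 days of maturation in the final dishes.

**2. Would normal connexin 43 staining show that her original plan had worked?**

No, because cells can express the protein without forming a continuous electrical network. She needs optical maps showing intact wavefronts and one response per stimulus at both 60 and 100 bpm. She should also compare velocity and maximum capture rate against day 44 cultures that were never dissociated.

**3. The age threshold has only narrow support. How can she check it in her line?**

She can replate sister cultures on days 14, 18 and 24, then map them all on day 44. Holding measurement age constant prevents it from being confused with transfer timing.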